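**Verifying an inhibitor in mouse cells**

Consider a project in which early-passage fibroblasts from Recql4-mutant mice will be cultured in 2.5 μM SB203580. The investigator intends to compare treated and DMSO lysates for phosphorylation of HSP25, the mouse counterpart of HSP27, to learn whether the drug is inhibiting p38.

In young, cycling human Rothmund–Thomson fibroblasts, this treatment abolishes the activated MK2 band yet leaves phospho-HSP27 undiminished. The same mismatch is not established in mice, so check for it by also blotting total MK2. Find the upper band in the DMSO control, confirming that anisomycin strengthens it and phosphatase removes it. Its loss under treatment, with the lower band preserved, shows drug action without proving total blockade. Keep phospho-HSP25 as the marker if it falls too. Otherwise, rely on MK2 and leave the dose alone.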